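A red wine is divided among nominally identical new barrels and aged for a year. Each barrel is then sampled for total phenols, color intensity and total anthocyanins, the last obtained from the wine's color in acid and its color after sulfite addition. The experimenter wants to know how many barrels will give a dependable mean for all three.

Anthocyanins are proportional to T − R, where T is total pigment color and R is scaled sulfite-resistant color. Their coefficient of variation is therefore CV = SD(T − R)/mean(T − R). Aging shrinks the denominator, and CV can reach 30–50%, tenfold that of phenols or color, even within one cooperage.

Setting the 95% margin, t × CV/√n, to 15% gives n = (t × CV/15)², or roughly 18–46 barrels.

First try HPLC or pH-differential measurements alongside this assay on identical samples. Their CVs can be 3–10%, though that advantage is unexplained and thinly supported.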